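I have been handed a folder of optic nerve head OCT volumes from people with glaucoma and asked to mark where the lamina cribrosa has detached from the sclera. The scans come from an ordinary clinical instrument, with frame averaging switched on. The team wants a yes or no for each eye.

The natural first move is to accept any dark edge gap that repeats on neighboring slices. But scleral birefringence can darken intact tissue just as consistently, even en face. I need a rescan that records two orthogonal polarization channels with balanced references. I will locate the gap in |E1 + E2|², then view that slice in the polarization-independent image, |E1|² + |E2|². If it fills, it is artifact; if it stays and is unshadowed, detachment is supported. Without rescanning, my entry must read "suspected defect, birefringence artifact not excluded."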